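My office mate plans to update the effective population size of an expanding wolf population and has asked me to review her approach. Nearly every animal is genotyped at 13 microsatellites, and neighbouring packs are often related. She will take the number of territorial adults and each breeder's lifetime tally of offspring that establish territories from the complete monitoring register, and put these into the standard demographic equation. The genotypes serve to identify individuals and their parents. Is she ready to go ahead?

Yes. There is a known trap in estimating effective size (Ne) for populations like this, but it belongs to a different calculation. When Ne is inferred from sibling frequencies, analysts first remove close kin sampled near each other. In densely sampled wolves, widening that removal from 10 to 25 km lowers the estimate by roughly 40%, which is why it should stay within about one home range.

Her figure comes from counts of adults and their reproductive success. She removes no relatives and infers nothing from the share of siblings in a sample, so there is no removal distance to affect her answer. Related neighbours belong in her counts, since a daughter settling next door is exactly the kind of success the equation measures.

Her usual steps are the right ones:

1. Count the territorial adults in the register for the reporting date. This is N.

2. For each adult with a lifetime record, tally the offspring that went on to establish territories. Adults with no such offspring contribute a zero, and pups that never settled add nothing to a parent's tally.

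3. Calculate the mean of those tallies, k, and their variance, V. Large families stay in at their full size, because unequal success is a real reason for Ne to differ from the adult count.

4. Calculate Ne = (kN − 1)/(k − 1 + V/k). For a given N and k, greater variance gives a smaller Ne, as fewer parents supply more of the next generation.

5. Present the result as demographic Ne, with N, k, V and the years covered.

I would approve the plan as written. She should run the calculation on the full register, with all relatives included, and report that value.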